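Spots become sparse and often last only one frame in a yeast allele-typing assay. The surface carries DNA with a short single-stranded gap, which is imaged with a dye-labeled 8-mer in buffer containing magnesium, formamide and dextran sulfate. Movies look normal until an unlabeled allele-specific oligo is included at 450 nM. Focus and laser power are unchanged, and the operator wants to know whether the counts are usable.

**Likely cause.** The unlabeled oligo may be ending probe visits early. Complementary oligos can do this at 100–600 nM without any designed toehold. Simple occupation of empty gaps would make spots rarer while leaving their duration alone.

**What to do.** Shorten the exposure first, because visits briefer than a frame are easily missed. Run separate concentration series for the matching oligo and a one-base mismatch, each including zero. Fit the durations in every condition, taking the population-weighted mean τ if two exponentials are needed. Try 1/τ = 1/τ₀ + kC, where C is the oligo concentration, τ₀ is the dwell without it, and k is fitted. Tally event frequency separately, then return to probe alone to confirm that the sites survive.

**Using the counts.** Localizations per molecule remain useful, but they reflect both duration and frequency. Work at the concentration that best separates match from mismatch.

**Limits.** Not every lab sees this shortening. If your fitted durations hold steady across the series, treat the oligo as a simple blocker.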